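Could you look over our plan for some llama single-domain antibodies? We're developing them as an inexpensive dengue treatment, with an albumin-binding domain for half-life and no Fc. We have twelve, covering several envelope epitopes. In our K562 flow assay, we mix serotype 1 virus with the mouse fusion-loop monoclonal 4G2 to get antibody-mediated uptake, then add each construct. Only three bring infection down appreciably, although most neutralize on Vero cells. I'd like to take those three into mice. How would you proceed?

Keep all twelve for now, and change the enhancer. Your assay probably favors constructs that compete with 4G2 at or near the fusion loop. Patients carry a mixture of human antibodies, against which your other nine might work. Mouse immune serum would leave you with a similar mismatch, and Vero titers won't reliably rank constructs with different epitopes.

First, get convalescent serum from several people, each with a single past infection by serotype 2, 3 or 4. Don't pool it. Run a dilution series of each on your K562 cells and note where enhancement is greatest.

Next, give the virus 30–45 minutes with serum at that dilution, followed by about as long with the construct. For IgG, the series runs in twofold steps from 2,000 ng/mL, so use matching molar concentrations for your smaller proteins. Add the cells and do the cytometry 48 hours later.

For each donor, divide the percent positive with construct by the percent positive with serum alone. With IgG, cutting infection by more than half at 1,000 ng/mL, about 7 nM, hints at protection. That benchmark rests on very few antibodies and may not carry over to your format, so don't discard anything on it alone.

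Then pilot those very sera in mice, finding a separate dose for each. Inject serum on day −1, give the sublethal challenge on day 0, and treat on day 1. Every serum needs all the candidates, an irrelevant construct and an established protective Fc-silenced antibody. Add a nonimmune human serum arm. You can interpret the run if that arm and the positive controls survive while the irrelevant-construct animals reach humane endpoints.

Finally, make your cuts from survival with at least two donors, and reset the culture benchmark if it disagrees. Use mouse serum only if you want a tougher tiebreaker. Bear in mind that passive transfer resembles infant disease and may not reflect a second infection.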